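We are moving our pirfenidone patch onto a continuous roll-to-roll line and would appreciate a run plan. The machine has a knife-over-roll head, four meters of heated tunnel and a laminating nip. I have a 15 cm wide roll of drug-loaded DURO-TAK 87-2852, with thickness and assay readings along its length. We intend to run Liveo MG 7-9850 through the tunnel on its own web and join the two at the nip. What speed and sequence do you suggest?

Rethread the line so that the drug web passes under the knife and receives liquid silicone before the tunnel. Keep the nip for the liner. Joining cured gel to acrylic may give a handsome roll, yet the layers can part when someone removes a patch, probably because the gel never wetted and anchored to its base.

1. **Qualify the roll.** Check uniformity and sample residual solvent at the edges and center. Proceed only below 1%, since retained solvent jeopardizes cure. If further drying is needed, begin with an hour's exposure at 80 °C.
2. **Set the web.** Feed it cool, flat and supported, with the matrix facing the knife. The blade should be wider than your 15 cm coating.
3. **Set the speed.** Divide heated length by cure time. Four meters gives 0.4 m/min for 10 minutes at 100 °C, or 0.2 m/min for 20 minutes at 80 °C. Verify the actual web temperature.
4. **Supply fresh mix.** Prepare small, air-free 1:1 lots. Their life is approximately 30 minutes at 25 °C, including time spent behind the knife.
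5. **Coat a short leader.** Target 15–20 mg/cm². Keep the thinnest areas comfortably above 10 mg/cm², where attachment becomes unreliable.
6. **Calibrate.** After the tunnel, punch across the width, subtract the mass of matching uncoated punches and divide by area. Trim the gap on that basis, as bench settings may not carry over.
7. **Line and cut.** Bring low-density polyethylene onto the cured surface at the nip, then die-cut.
8. **Approve the leader.** Peel applied samples from a test panel and measure drug content and release. Hold the run if silicone smears or stays behind, and investigate solvent, coat weight and oven conditions.

Direct coating is workable at pilot scale. The weakness of lamination is only qualitatively documented, so peel a hand-laminated strip alongside if you want confirmation. Sterilization and safety require their own validation before wound use.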